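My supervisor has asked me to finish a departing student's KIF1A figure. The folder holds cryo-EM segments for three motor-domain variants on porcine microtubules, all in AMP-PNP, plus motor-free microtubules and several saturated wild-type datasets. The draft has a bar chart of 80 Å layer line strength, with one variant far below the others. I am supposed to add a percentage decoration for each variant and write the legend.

Above all, I must get those percentages from integrated motor density in real-space averages. The short bar could belong to a variant that binds fully but sits loosely, since heads straying axially by about 15 Å leave only a quarter of the line.

So I'll align and add every intact segment, coated-looking or otherwise, and average along the tube. After matching protofilament counts and defocus and scaling by the wall, I'll total the outside density, M, going far enough out to catch blurred heads. My percentage is 100 × (M − M_bare)/(M_saturated − M_bare). Resampling micrographs gives its uncertainty, and the wild-type datasets show how much full coverage varies.

The old chart can become a second panel. If the odd variant has plenty of density, my legend will say that it decorates in a disordered way. I'll only write "sparse" if density is missing too.

Since this percentage is unvalidated and could miss wildly mobile heads, I'll also co-sediment that variant in the same AMP-PNP buffer, with a control lacking microtubules.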